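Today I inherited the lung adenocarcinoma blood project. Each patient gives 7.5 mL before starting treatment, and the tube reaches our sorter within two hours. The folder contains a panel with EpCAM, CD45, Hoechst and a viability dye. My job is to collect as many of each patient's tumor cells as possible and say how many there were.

With this panel I would end up rejecting everything CD45-positive, yet real tumor cells can carry CD45, perhaps acquired from leukocyte vesicles. I'll identify white cells with pooled CD3, CD14, CD16, CD19, CD20 and CD56 instead. CD45 gets a separate channel and merely splits the lineage-negative, EpCAM-positive cells into two groups that I keep. That rescue is only partial, because some tumor cells also bear CD3, CD14 or CD16. Lineage-positive, EpCAM-positive events therefore get their own tube, and I'll decide whether they count after imaging and, ideally, copy-number profiling.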